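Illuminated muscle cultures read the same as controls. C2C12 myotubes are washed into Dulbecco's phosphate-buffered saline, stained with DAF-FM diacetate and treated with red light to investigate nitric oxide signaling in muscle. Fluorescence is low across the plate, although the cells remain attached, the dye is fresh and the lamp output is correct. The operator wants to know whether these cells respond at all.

The usual fix is more light or more detector gain, but neither restores the fuel removed during washing. Without substrate, baseline fluorescence can fall by roughly two thirds and the light response can disappear.

Repeat at the original dose with 8 mM sodium pyruvate and 5 µM dye in the saline at 37°C. Do not grab whichever substrate is nearest. Pyruvate favors a small increase, succinate can turn that into a decrease, and glucose and arginine are unverified substitutes.

On the same plate, retain unsupplemented wells and include any fuel the project requires. Pair every condition with foil-covered shams. Read promptly and at intervals over several hours, then calculate 100 × (exposed − sham)/sham within each condition. Inspect absolute fluorescence as well, because low denominators overstate changes.

Brighter shams and a restored response with pyruvate implicate the buffer. Verify the signal using a nitric oxide scavenger and illuminated cell-free dye. If it stays flat, vary duration at fixed irradiance.

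This guidance derives from one retinal line, wavelength and probe, so myotubes may differ.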